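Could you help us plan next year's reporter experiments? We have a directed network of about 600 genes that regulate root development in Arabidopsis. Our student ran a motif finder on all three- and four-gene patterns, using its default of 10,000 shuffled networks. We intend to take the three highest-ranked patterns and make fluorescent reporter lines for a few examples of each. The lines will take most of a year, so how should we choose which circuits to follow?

Shuffled networks are usually made by switching edges in the preceding network, so thousands of them can be close relatives. They then tend to vary too little, which exaggerates significance, and another run may rank your patterns differently. Establish that the ranking holds before making any plants.

1. Find out what was ranked. Many programs use concentration, the pattern's count divided by the count of all connected subgraphs of that size. Shuffling changes that total too, so count and concentration can even give opposite verdicts. Fix your primary statistic before rerunning, and record both.

2. Run at least four chains with different seeds, saving the counts from every network. Compare their histograms, means, standard deviations and verdicts. This matters most for your decision.

3. Estimate each chain's effective sample size as N/(1 + 2Σρ), for N networks with autocorrelations ρ summed over lags. A trapped chain can pass this check, so keep the comparison between runs.

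4. If runs disagree, add switches before and between samples. Randomly pairing edge stubs and discarding every invalid network gives independent samples, but is probably too slow here. Patterns that still disagree are unresolved.

5. Calculate p = (b + 1)/(N + 1), where b networks equal or exceed your observation. Avoid converting z-scores, since the distributions may be skewed. You cannot resolve values below about one over the effective sample size.

6. Apply Bonferroni across every pattern tested, and correlate their counts across the shuffled networks. Your top three could amount to one finding.

Choose circuits from distinct patterns that pass in every run, recording the statistic, settings, fold enrichment, empirical p-value and range across runs. Nobody knows how often these problems arise, so your ranking may survive. Agreement does not prove uniform sampling, but it gives you firmer grounds for a year's work.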